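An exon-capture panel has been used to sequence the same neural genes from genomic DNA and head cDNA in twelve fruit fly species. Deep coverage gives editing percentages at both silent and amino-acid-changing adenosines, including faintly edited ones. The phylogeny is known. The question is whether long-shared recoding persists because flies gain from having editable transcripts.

The usual approach dismisses edits that restore ancestral residues as compensation, but this confuses once tolerated with now preferred. Useful editing also arises where both residues work.

Start instead from what worthless editability would produce: sites favouring either A or G. Assume faint sites (under 5%) favour A, and call their recoding-to-silent ratio r. If stronger unwanted editing is removed at least as efficiently, S strong silent sites (over 10%) imply at most rS strong recoding sites favouring A. Of N in total, the other N − rS must favour G and should fix it at least neutrally. Hence substitutions should average at least rS × RN + (N − rS) × RS, where RN and RS are the panel's background nonsynonymous and synonymous A-to-G rates.

Because fixation erases editing, define each path's ancestral sites from two other species, including a descendant of that ancestor. Simulate rate and count uncertainty, and see how often totals fall at or below the observation.

A deficit supports collective benefit, though small panels lack power. Cephalopod results are contested and may not transfer to flies, so check other species subsets and ancestral editing definitions.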